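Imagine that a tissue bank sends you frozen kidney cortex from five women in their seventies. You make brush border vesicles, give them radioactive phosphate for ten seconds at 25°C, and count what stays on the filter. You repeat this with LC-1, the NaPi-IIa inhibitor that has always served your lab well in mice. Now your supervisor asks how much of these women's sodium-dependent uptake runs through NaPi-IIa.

If you answer with whatever LC-1 removed, you could be out by a factor of two. You see, LC-1 hits all three SLC34 transporters. In older people, NaPi-IIa handles around 40% of uptake, and NaPi-IIb/c handles another 20–40%. You have just added them together. Your mice never warned you, because they have hardly any NaPi-IIb/c activity.

So go back and split each woman's vesicles three ways. One portion gets vehicle, one gets BAY-767, which is selective for NaPi-IIa, and one gets LC-1. Titrate the drugs first, hold DMSO at 1%, and run triplicates in sodium chloride and potassium chloride. Subtract potassium from sodium for every treatment.

Now picture three bars forming a staircase. The step from vehicle down to BAY-767 is NaPi-IIa. The step from BAY-767 down to LC-1 is NaPi-IIb and IIc together. What remains is non-SLC34 transport. Divide each piece by the vehicle bar, donor by donor.

Treat my percentages as rough, by the way. Human evidence is limited, and vesicles do not measure reabsorption in a living person.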